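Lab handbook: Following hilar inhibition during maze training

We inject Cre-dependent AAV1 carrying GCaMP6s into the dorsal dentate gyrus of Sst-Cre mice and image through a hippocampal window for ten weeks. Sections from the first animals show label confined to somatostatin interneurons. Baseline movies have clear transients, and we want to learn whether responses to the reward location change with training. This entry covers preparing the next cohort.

The label is confined to interneurons. Strong viral GCaMP6s or jGCaMP8s expression in granule cells can cause generalized seizures, typically six to eight weeks after injection, which makes GCaMP6f the default for those cells. Our granule cells carry no indicator, so that concern does not apply.

1. Keep GCaMP6s at the established dose, because its sensitivity helps reveal small responses.
2. Image on the normal schedule with fixed settings, so that sessions remain comparable.
3. Finish with routine histology, because it confirms that each mouse was targeted as intended.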